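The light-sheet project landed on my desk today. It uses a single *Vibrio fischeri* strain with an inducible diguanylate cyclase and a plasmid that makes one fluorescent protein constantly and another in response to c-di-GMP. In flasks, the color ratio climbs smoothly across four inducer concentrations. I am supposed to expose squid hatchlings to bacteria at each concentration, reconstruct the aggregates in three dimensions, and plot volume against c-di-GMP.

One strain and one plasmid sounds well controlled, but each step up in inducer also makes the cells produce more reporter. Any side effect could therefore grow along my horizontal axis. If the sensor scatters cells at the top concentration, I could draw a curve that bends downward and mistake it for biology. Good flask data cannot exclude that, and better optics would only resolve the altered aggregates more sharply.

The volumes have to come from bacteria without the sensor, so this is my plan.

1. I will make the same inducible strain with constitutive GFP alone. At each concentration, the two versions go into separate hatchlings at equal cell densities, with imaging at about three hours.
2. All volumes and counts will come from the GFP animals, including those with no aggregates. They get most of the clutch because size is so variable.
3. I will compare volume, number and compactness between versions at every concentration, beginning with the highest. A match without inducer does not clear the others.
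4. If they differ, a constitutive mCherry version should show which construct is the odd one out.
5. For concentrations that match, I will segment on the sensor's constant channel and calculate (responsive − background)/(constitutive − background).
6. For those that do not, I will state that c-di-GMP could not be measured reliably in the animal. Their GFP volumes still stand, and I can show readings from flasks and inoculation seawater separately as indirect evidence.
7. To ask whether a volume change depends on high c-di-GMP, I will express a foreign phosphodiesterase in sensor-free cells and look for reversal relative to empty vector.

I should not assume failure. The evidence is qualitative and narrow, with no known threshold, and expression burden is only a suspected cause. If every concentration passes in squid, later runs can use the sensor alone.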